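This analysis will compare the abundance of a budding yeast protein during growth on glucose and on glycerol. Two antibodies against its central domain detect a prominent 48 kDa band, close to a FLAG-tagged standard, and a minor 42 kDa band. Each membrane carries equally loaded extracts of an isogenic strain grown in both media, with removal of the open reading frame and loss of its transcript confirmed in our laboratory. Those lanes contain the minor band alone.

A hasty total of both bands would count unrelated protein, because the minor band persists without the gene. The prominent band would itself be doubtful if it rested only on overlapping antibodies, which can share an off-target, and a tagged standard, which can run misleadingly high. Its loss in our verified deletion strain already settles its identity under these conditions.

We will therefore quantify the 48 kDa band as usual, without further identification controls. We will use unsaturated exposures, subtract local background, normalize to total protein and compare the media across independent cultures.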